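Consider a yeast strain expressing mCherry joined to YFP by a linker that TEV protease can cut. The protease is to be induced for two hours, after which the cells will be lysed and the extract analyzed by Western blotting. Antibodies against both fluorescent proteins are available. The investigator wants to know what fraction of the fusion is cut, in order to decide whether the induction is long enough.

The natural first move is to probe for mCherry and calculate P/(P + U) from the product signal, P, and the uncleaved signal, U. This assumes equal recovery and equal signal per molecule. For mCherry–YFP reporters in virus particle lysates, anti-mCherry gives a several-fold lower fraction than anti-GFP, which detects YFP, and a transfer-free assay of mCherry release better fits the higher value.

That finding concerns one reporter design and antibody pair with semi-dry transfer to nitrocellulose, so yeast extracts need their own check. Load a partly cleaved extract in duplicate lanes, probe one with each antibody, and compare the ratios at unsaturated exposures. Every cut makes one of each fragment, so a much lower mCherry ratio shows that the discrepancy is present. Agreement alone would leave open that both fragments are under-detected.

Use mCherry ratios to follow broad trends among extracts blotted alike, treating them as possible large underestimates of the amount cut. Before declaring the induction inadequate, read the anti-GFP blot alongside a cleavage assay that requires no transfer.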